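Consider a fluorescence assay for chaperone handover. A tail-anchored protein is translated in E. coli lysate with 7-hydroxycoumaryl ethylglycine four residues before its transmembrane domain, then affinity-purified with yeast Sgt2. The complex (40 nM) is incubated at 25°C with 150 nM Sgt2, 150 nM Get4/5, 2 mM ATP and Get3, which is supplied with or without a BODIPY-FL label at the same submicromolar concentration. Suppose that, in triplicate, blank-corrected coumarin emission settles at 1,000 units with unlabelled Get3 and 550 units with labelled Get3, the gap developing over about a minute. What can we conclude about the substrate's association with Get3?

The coumarin sits only four residues from the transmembrane domain, and 7-hydroxycoumarin is sensitive to local polarity and to its protonation state. Moving from Sgt2 to Get3 could therefore change its brightness without any energy transfer. That would matter if we were comparing emission before and after adding Get3. Here, however, the reference contains the same concentration of unlabelled Get3, with the same Sgt2, Get4/5 and ATP. The substrate undergoes the same handover in both reactions, so any change caused by its new surroundings is already included in the 1,000 units. To explain the gap, attaching BODIPY-FL would itself have to reshape the coumarin's surroundings enough to nearly halve its emission, which is far less likely than energy transfer between two dyes with good spectral overlap.

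The loss is thus best read as FRET, with an apparent efficiency of 1 − 550/1,000 = 0.45. Efficient transfer requires the dyes to be within roughly 5 nm, whereas freely diffusing molecules at submicromolar concentration are, on average, more than 100 nm apart. Such dilute dye also absorbs too little light to remove 45% of the signal, and that absorption would appear immediately on mixing. A gap that develops over about a minute fits the formation of a complex.

We can conclude that a substantial fraction of the substrate comes into close association with Get3 within about a minute, as expected for handover from Sgt2 in the presence of Get4/5 and ATP. The 45% is an average over all the substrate molecules, and depends on the fraction bound, the extent of Get3 labelling and the distance between the dyes, so it is not itself the percentage transferred. The donor quenching provides a sound readout of substrate loading onto Get3, and its time course can be used to compare handover rates between conditions.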